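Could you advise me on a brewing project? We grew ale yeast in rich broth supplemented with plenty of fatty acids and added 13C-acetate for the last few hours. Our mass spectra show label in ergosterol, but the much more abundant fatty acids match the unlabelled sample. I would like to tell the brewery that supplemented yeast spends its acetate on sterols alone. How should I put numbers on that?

Hold that claim, because a large, supplement-filled pool can dilute real incorporation until it vanishes into natural 13C background. Divide an independent estimate of incorporated tracer carbon by each pool's total carbon. If the result approaches your control scatter, repeat the feeding with [1-14C]acetate, whose natural background is negligible. Transesterify the extracted lipids, separate methyl esters from sterols by thin-layer chromatography, and count both bands. Divide each band's dpm by the medium's dpm per nmol of total acetate, then by time and cell number. Compare those rates, and describe your present fatty acid signal as below detection.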